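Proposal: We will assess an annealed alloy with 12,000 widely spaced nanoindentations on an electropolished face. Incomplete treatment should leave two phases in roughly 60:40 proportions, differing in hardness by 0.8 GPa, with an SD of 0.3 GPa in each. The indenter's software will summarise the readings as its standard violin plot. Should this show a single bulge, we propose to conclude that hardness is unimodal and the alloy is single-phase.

Review: Surface damage from preparation is the customary criticism, and electropolishing answers it.

I would question instead the use of an automatically drawn contour to show that something is not there. Programs obtain a clean contour by local averaging, which cannot tell a chance dent from a real one and may remove both. Plenty of data is no guarantee that a preset will preserve the real one.

Here the dent would lie between phases about 2.7 SD apart. Default `vioplot` in R hides the division between equal groups about 2.5 SD apart, even in samples larger than this, probably through oversmoothing. I don't know whether the indenter's software behaves similarly, but fewer readings and unequal proportions are likely to make detection harder. The risk is that an incomplete anneal gets reported as a success.

A single bulge would not by itself warrant "unimodal". The applicants should export the readings, apply `diptest::dip.test`, and compare `DataVisualizations::MDplot` with a finely binned histogram. They should also simulate 12,000 readings from one phase and from 60:40 mixtures separated by 0.6 to 0.9 GPa, testing about 100 times per setting and passing examples through the indenter's software if possible. That should reveal whether a 0.8 GPa difference is detectable at all. Because even a true single mode can contain two phases, the single-phase claim should be dropped, and a negative result worded as "no evidence of multimodality", with the detectable separation stated.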